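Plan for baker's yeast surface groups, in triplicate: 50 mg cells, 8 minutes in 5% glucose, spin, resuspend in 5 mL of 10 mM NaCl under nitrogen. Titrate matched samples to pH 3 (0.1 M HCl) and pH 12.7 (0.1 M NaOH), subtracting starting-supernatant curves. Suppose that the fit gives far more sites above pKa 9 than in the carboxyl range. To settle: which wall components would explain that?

Let's follow the hydroxide, because the fit calls anything that consumes it a site. At first it meets the wall, where protein carboxyls and mannan phosphodiesters are already largely ionised. Above pH 9 it takes protons from lysine and tyrosine in mannoproteins, and above 12 it begins to ionise sugar hydroxyls. But protein is a minor part of the wall, and its lysine and tyrosine should not vastly outnumber its carboxyls.

Where else can the base go? Glucose-fed cells keep releasing acid and carbon dioxide. Then, as we approach pH 12.7, their membranes fail, exposing cytoplasmic proteins, amino acids and RNA bases, while ester hydrolysis consumes more base. Our starting supernatant was collected before this happened, so subtracting it removes none of it. The acid sample stays largely intact at pH 3, so we end up comparing surface carboxyls with whole-cell basic groups.

Is that big enough? If our 50 mg is dry mass, we have roughly 20 to 25 mg of total protein against only 1 to 2 mg in the wall. The interior can therefore outweigh wall protein about tenfold.

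Most hydroxide simply stays in solution. At pH 12.7 it is about 50 mM, requiring roughly 5 mL or more of titrant. A mismatch of just 0.02 pH units between sample and blank then represents roughly 25 micromoles, more than all the wall amines.

So we can't assign the excess to wall components. It most likely reflects alkali-damaged cells and their contents, plus subtraction error at the top end, with a smaller real mannoprotein contribution. We should restrict the fit to roughly pH 3 to 9 or 10, checking membrane integrity and reversibility, and titrate supernatant from alkali-exposed cells to reveal leakage. Isolated walls would give a better estimate of wall amines.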